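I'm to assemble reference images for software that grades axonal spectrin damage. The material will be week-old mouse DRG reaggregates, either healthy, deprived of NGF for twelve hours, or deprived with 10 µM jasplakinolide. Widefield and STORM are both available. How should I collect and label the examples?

Whatever I use to find examples decides what the software can learn. If damage can erase that signal, the worst examples will never enter the collection. Reporter viruses set this trap: dying infected cells lose their fluorescence, and anyone counting glowing cells misses the furthest-gone infections.

My dark cells would be axon stretches lacking spectrin. Browsing by spectrin, I'd omit them and teach the software that drug-treated axons are uniformly intact. I couldn't have guessed which group has gaps, but it's the drug group. Jasplakinolide at this dose preserves most of the lattice while emptying some stretches, for no known reason. Deprivation merely disorders spectrin, with coverage unchanged.

So each example needs two labels. I'll find axons by βIII-tubulin alone, record the fraction of their length bearing spectrin in widefield, and separately record STORM periodicity. I'll add a drug-only group too. All examples will come from unbundled axons about 3 mm or more out, because healthy proximal axons appear poorly periodic and could be mislabelled as damaged.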